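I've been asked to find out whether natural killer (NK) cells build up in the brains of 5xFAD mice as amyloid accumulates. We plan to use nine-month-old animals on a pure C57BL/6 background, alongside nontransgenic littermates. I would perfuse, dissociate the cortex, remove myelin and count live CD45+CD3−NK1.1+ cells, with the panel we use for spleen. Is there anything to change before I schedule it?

The usual objection is that many strains don't stain for NK1.1, but C57BL/6 does, so that's settled. I'm less comfortable about borrowing a definition from a healthy organ for a diseased one. Its exclusivity was never tested against the cells that disease produces, and any that qualify will be added to my total. Zebrafish workers run into this when their red macrophage reporter also marks neutrophils at a cut tail. It takes a second colour to tell who is who.

My candidates for mistaken identity are the microglia activated around plaques. They have CD45, lack CD3, and far outnumber lymphocytes. NK1.1 on even a small fraction could look like an NK influx confined to the transgenic mice.

In symptomatic SOD1-G93A spinal cord, microglia and CD45-high F4/80+ cells can be NK1.1-positive, and raised microglial Klrb1c suggests that they really make the protein. Results aren't consistent across labs, and I can't assume that amyloid does the same. So I'll first stain a few brains with CX3CR1, F4/80, NKp46 and CD49b added, and backgate the old population onto CD45 versus CX3CR1. If some of it lands among microglia, I'll sort them and measure Klrb1c. I'll claim NK accumulation only if nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells increase.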